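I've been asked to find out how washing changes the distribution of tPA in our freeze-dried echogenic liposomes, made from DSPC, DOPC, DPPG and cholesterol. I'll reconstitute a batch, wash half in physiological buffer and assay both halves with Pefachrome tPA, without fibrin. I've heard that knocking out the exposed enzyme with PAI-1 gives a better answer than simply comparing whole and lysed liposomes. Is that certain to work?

For detecting shielded tPA in this formulation, yes, provided the controls pass. That enzyme escapes PAI-1 but still cleaves Pefachrome, so the simple comparison counts it as external. Getting a percentage is less settled, because the gain on lysis varies from lab to lab. I'll measure ours.

Washed liposomes, unwashed liposomes and matched free tPA will each get four tubes: buffer (A), twofold molar excess PAI-1 (B), 0.5% Triton (C), and Triton before PAI-1 (D). Each treatment takes five minutes at room temperature. Then I'll dilute and read initial slopes at 405 nm.

If free tPA resists inhibition or D remains high, I'll sort that out first. Next I'll divide each liposomal C by free tPA's C/A. Should that clearly exceed A, I'll start with 100 × [1 − (A − B)/corrected C], marked as unvalidated. Otherwise the shielded share is 100 × B/A.

I expect something like 5–20% of intact activity to be shielded before washing and 35–40% once loosely bound enzyme is gone. I'll compare the two halves with each one's background, 100 × D/C, alongside.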